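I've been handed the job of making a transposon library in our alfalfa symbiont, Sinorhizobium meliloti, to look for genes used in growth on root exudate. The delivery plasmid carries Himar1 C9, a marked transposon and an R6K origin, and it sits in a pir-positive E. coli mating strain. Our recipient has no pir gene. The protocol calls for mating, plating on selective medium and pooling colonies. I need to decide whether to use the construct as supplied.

Is C9 too active? That would matter if I had to expand a rare transformant with enzyme and transposon on a replicating plasmid, where leaky expression could drain away donors before induction. If such a line declined, I would turn to E137K with promoter and riboswitch control. But R6K needs Pir to replicate, so this is a suicide vector in my recipient. It only has to deliver an insertion before it disappears, and high activity helps with that. I'll keep C9, run the matings as written and pool the colonies.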